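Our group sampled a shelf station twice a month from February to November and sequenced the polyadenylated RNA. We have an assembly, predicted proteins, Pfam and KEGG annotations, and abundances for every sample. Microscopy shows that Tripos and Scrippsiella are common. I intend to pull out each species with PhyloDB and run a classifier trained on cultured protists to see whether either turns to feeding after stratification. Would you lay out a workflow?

The most important change is to bin twice. A species bin holds only transcripts that resemble its reference, so gaps in PhyloDB would reach the classifier as unexpressed genes. That can produce or hide a seasonal switch. Neither read bootstrapping nor good accuracy on cultures tests for it.

1. Use EukProt alongside PhyloDB. Check both for your species, add transcriptomes for missing local taxa, and note shared sources, which weaken the value of agreement.

2. Search your proteins against each database separately with identical settings. Start with best hits above 90% identity, a workable but unvalidated cutoff.

3. Build a Pfam profile for every species, sample and database. Retain profiles meeting the model's completeness rule, such as more than 800 expressed Pfams. Keep its selected features, fill absent ones with zeros, apply the training scaler and classify.

4. Take each month's majority call within each database, showing ties as ties.

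5. Plot the two series side by side, marking disagreement differently from insufficient data. Where they conflict, compare the contigs and model features each bin recovered.

6. In each bin, sum transcripts per million by KEGG pathway. Track photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. The last three also operate in phototrophs, so they only hint at feeding.

7. Check even matching calls against these pathways and known biology. Question a phototrophic call with scarce photosynthesis transcripts. A heterotrophic call with active photosynthesis genes leaves mixotrophy open.

Report a predicted shift after stratification only if it appears with both databases and fits the pathways. A switch found with just one is unresolved, and confirmation takes feeding measurements.

Evidence for this database effect is narrow. It does not establish how often calls reverse, which database is better, or whether pooling helps. Your paired runs will show how sensitive your own species are.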